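A loose stool can carry away hundreds of millilitres of water, and the usual rehydration formula notices none of it. Because it subtracts only urine from what an athlete drinks, it counts that water as kept, favouring concentrated milk drinks that the gut absorbs poorly.

On a reef, eggs held in sperm-permeable containers are used to estimate breeding between coral colonies. Yet sparse fertilisation may all come from the parent's own sperm. Sealed controls can miss this, perhaps because selfing is delayed or differs between colonies, so it takes genetic testing to find out.

Both methods attach a narrow name to a broad tally, and the named quantity comes out too high.

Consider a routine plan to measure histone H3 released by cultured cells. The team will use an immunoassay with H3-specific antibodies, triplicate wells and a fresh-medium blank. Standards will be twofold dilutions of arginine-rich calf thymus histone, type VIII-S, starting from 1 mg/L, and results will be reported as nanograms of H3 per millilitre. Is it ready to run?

The broad tally is hidden in the standards, whose entire weight is entered as H3. Accompanying histones swell that figure, as stool water swells retention and selfed eggs swell the mating count. The blank contains no powder and cannot correct for them. Each standard will give the signal of less H3 than its label claims, so every sample will read high, fivefold if the powder were one-fifth H3.

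The plan needs a different calibrator. "Arginine-rich" describes amino acid content, and mass spectrometry identifies the bulk of VIII-S as H4 and H2 variants, with only a minor share of H3. The evidence is too thin to supply a correction factor for all lots. Build the curve from quantified recombinant or individually purified H3. If the thymus powder stays as a control, list it by mass and lot as mixed core histones, and establish its contents by LC-MS/MS, confirmed by a gel or immunoblot with purified standards.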